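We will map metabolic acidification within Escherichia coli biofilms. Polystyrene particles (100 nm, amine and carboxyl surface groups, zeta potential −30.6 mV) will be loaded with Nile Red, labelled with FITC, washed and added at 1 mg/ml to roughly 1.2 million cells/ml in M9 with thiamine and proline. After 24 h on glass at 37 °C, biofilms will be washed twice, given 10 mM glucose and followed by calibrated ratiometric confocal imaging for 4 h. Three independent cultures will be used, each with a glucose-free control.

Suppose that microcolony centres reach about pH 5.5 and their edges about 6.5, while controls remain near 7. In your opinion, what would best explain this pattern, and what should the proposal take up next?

During growth, the cells spend a day among abundant particles, so toxicity deserves consideration. Polystyrene damages bacteria mainly when it is strongly cationic. These particles are net negative despite their amines, and at 100 nm they cannot pass through porins. Killing would have to be extensive to alter the interpretation, which fits poorly with microcolonies that form and then acidify specifically on feeding.

Washing leaves the cells briefly hungry, but their glucose uptake and glycolytic enzymes remain ready, so metabolism resumes within minutes. At 10 mM glucose, even aerated cells excrete acetate, and any that run short of oxygen turn to mixed-acid fermentation. Central cells are surrounded by other acid producers, whereas those at the edge lose acid readily to the bath. E. coli remains metabolically active at an external pH of 5.5.

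Bleaching or depth-dependent loss of green light could imitate acidity, but a full pH unit requires roughly a severalfold change in ratio. Identically imaged controls remaining near 7 argue strongly against an artefact that large.

The best explanation is therefore glucose-driven acid production combined with limited outward diffusion of acid and inward diffusion of buffer. The proposal should next ask whether centres produce acid faster because they are hypoxic, or simply retain more. Mapping oxygen alongside pH, relating the gradient to colony size, and measuring acetate, formate and lactate would address this. Varying buffer strength or flow would test the transport contribution, and glucose washout should reverse the gradient.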